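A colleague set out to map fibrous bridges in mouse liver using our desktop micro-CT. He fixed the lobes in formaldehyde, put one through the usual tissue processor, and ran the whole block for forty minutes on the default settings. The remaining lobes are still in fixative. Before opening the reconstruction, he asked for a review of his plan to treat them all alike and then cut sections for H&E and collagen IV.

Hold back the remaining lobes and run a proper paraffin pilot. A short exposure through excess wax is a poor test, since tissue contrast is faint and the source is weak. Punch a narrow unstained core, scan overnight or longer, and reconstruct with both drift correction and phase retrieval. Cells can be resolved this way, although laboratories report uneven success and liver may resist. Section that core to check what our scanner really captures.

If septa and sinusoids stay indistinct, freeze-dry small fixed pieces, because tissue stands out much better against air. Eosin alone is an unreliable remedy, so skip it. Treat with acetic acid, wash with phosphate-buffered saline followed by ultrapure water, transfer through ethanol, snap-freeze and lyophilise until the weight is steady. Immobilise each piece in a closed, dry holder for scanning. Then rehydrate and embed for H&E and collagen IV.

Expect largely intact architecture at about two-thirds of the original length, or 30% of the volume. This route is only lightly validated, so measure the mouse pieces and compare staining with routinely processed neighbours.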